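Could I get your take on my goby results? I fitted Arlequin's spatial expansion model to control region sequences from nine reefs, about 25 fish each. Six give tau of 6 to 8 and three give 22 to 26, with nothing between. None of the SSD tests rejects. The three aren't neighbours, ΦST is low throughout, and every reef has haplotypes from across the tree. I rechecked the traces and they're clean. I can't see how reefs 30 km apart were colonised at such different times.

I doubt they were colonised at different times. More likely, all nine reefs share a mismatch distribution with two peaks, near 7 and 24. The model has only one tau and tends to follow the dominant peak, so small sampling differences can tip the fit from one to the other. That would explain the absence of intermediate values, and the SSD test can pass either way.

Overlay the nine observed distributions and their fitted curves, and look at the bootstrap values of tau. If the peaks sit in the same places but differ in height, and the intervals span both groups, you have your answer. You can confirm it by dropping a few fish at random from a reef and refitting to see whether tau jumps.

Given the low ΦST, I'd pool the reefs to see both peaks, but wouldn't report a pooled or averaged tau. They may record two successive expansions, so compare your curves with 1,000 spatial simulations each of one and two expansions (SPLATCHE may need modifying for two). If two fit better, date each peak from its mode across plausible rates.

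Those dates are provisional, because the upper peak may instead reflect lineage divergence. If the tree shows distinct clades, map them and fit each separately too. Deep clades also deserve a nuclear marker, as cryptic species are common in gobies.

If neither scenario fits, show the mismatch plot without a date and try a Bayesian skyline. Either way, with this much gene flow, tau describes the history of the wider population and can't date the settlement of individual reefs.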